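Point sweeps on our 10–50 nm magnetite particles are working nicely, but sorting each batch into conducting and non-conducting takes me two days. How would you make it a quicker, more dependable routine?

I would automate both acquisition and sorting. Take one tapping image, pick isolated particles by height threshold, and queue three sweeps on each at fixed force, correcting drift every few particles.

Set that threshold first, because leakage to the substrate can mimic conduction up to about 20 nm, though far less on some setups. Run insulating and gold reference particles under your conditions and find the height above which only gold conducts. Leave anything lower unclassified.

Have a script extract contact height and current at one bias, say 0.5 V. Above the threshold, call a particle conducting when at least two sweeps exceed five times the noise, and flag inconsistent ones for review. Include a bare substrate check every ten particles and reject blocks where it fails, so a dirty tip cannot create false insulators.

About 100 classified particles gives their conducting fraction to within ten percentage points. Compare within size bins and keep sample age consistent, since magnetite oxidises in air. Validate against one batch you sorted by hand, using the same threshold. If you only need the fraction, force-mapping with current is quicker still.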